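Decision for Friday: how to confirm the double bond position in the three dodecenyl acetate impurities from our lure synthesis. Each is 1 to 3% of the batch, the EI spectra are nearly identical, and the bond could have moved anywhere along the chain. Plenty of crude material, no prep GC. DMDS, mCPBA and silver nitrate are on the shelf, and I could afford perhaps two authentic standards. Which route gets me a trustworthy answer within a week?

Use DMDS on the crude, since its fragments locate the bond without isolating anything. Epoxide spectra are more ambiguous.

- Heat about 0.1 mg in 100 µL hexane with 100 µL DMDS and 10 µL iodine in ether (60 mg/mL) overnight at 40 °C. Wash with 5% thiosulfate.
- Run a slow ramp and find fragment pairs summing to 320, such as 117/203 for Δ7, 103/217 for Δ8 and 89/231 for Δ9. The acetate-bearing fragment also loses 60. Your main product is the control.
- Then buy standards for the two least certain assignments and co-inject, checking delivery times now.

An impurity giving the main product's pair at a different retention time is its geometric isomer. If the main adduct hides the others, enrich on silver nitrate silica and repeat.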